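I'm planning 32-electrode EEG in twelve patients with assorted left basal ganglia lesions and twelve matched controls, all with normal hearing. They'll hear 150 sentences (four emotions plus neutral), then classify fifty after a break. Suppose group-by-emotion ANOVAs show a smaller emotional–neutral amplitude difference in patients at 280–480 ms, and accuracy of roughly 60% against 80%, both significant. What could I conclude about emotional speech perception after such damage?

Your scalp signal mainly reflects synchronised cortical currents, so it reports on the basal ganglia only through their influence on wider networks. Lesions can also change how those currents reach the electrodes, and variable response timing can flatten an average. Could either mimic reduced emotional differentiation? They would have to shrink the difference wave substantially, and would probably also alter the neutral waveform and early auditory peaks, which you can inspect. Deep lesions under an intact skull are unlikely to distort conduction that much, and altered conduction cannot explain poorer classification.

With assorted lesions, I also wondered whether one atypical patient could carry the result. However, one person falling from 80% to chance, which is 20%, lowers the group mean by only five points. Your gap needs the equivalent of four patients at chance. An extreme EEG value likewise inflates the error variance along with the mean difference, so it rarely creates significance alone. If the other eleven were unaffected, you would expect overlapping groups and one stray point.

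The more relevant limit is specificity. Classification also requires language, attention and choosing among five labels, and mild difficulties with these could plausibly contribute to the gap. A purely decisional or response problem, though, should leave the earlier listening response intact, whereas yours differs within half a second.

You could therefore conclude that, as a group, patients with left basal ganglia lesions show reduced neural differentiation of emotional from neutral speech at 280–480 ms and poorer explicit recognition, although they remain well above chance. That supports a contribution of these structures or their connections to emotional speech perception. It would not identify a particular nucleus, establish left-sided or emotion-exclusive specialisation, or show that the EEG change causes the errors.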